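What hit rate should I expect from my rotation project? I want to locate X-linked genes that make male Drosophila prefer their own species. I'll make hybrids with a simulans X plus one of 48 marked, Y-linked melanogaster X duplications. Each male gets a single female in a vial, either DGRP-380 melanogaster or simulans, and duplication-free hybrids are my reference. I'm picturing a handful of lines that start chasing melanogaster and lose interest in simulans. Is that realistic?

Expect essentially no line to chase the melanogaster females, even if its preference has shifted. These carriers reject DGRP-380 females. Some do court F1 hybrid females, though, and an occasional line can court them more often than simulans females. Your design would miss that line.

You will also see apparent loss of interest in simulans across much of the panel, because carriers average less than half the courtship frequency of duplication-free hybrids toward those females. That drop belongs to the whole carrier genotype, including eye marker, Y and stock background, and it can make ordinary lines look like hits.

Here is what I would do.

1. Make F1 females from melanogaster LHM × simulans Lhr, the cross known to be useful here. Pilot duplication-free males and a few carrier lines with LHM, F1 and simulans females on the same days. Using LHM matches your melanogaster females to the F1's parent.

2. Choose targets from the pilot. If males court LHM appreciably, keep it. If they court neither LHM nor F1 females, you may simply have picked no shifted line, so try more. If they reject LHM but sometimes court F1 females, continue as below.

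3. Check that the F1 target reflects the species difference. Hybrids with the whole melanogaster X should favor F1 over simulans, and duplication-free hybrids with the simulans X should do the reverse.

4. Give all 48 lines both F1 and simulans females, one female per male. Compare the two fractions courting within each line, for example with Fisher's exact test and a Holm correction. A candidate is a line that significantly favors F1.

5. Test independent, overlapping duplications, since stock background could produce a reversal. Even a nearly identical piece may give no clear answer, and with so few males courting, that leaves the candidate unresolved.

Set up the F1 cross now, and run the pilot before expanding all 48 stocks.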